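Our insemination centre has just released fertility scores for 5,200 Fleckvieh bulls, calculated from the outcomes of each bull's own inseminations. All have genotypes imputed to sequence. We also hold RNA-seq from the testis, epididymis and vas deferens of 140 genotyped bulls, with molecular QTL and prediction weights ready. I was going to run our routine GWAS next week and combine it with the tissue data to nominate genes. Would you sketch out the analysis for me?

The main change I would make is to let recessive evidence reach the gene analysis. Bull fertility can suffer in homozygotes alone, and a routine additive scan loses about two thirds of the chi-square signal from such an allele at 20% frequency.

1. Run your mixed model, including the genomic relationship matrix, with reference homozygote, heterozygote and alternate homozygote coded 0/1/2, then 1/0/0, then 0/0/1. Drop tests where the minor allele or tested homozygote is rarer than about 0.5%.

2. Merge the two recessive scans by taking the smaller P value at every variant. Multiply effects from 1/0/0 by −1 to orient them to the alternate allele.

3. Compare peaks. Where the merged scan is stronger, send its statistics, with no significance filter, into both S-PrediXcan and colocalization. This may look incompatible with dosage weights, but it is a workable approximation: a carrier can have intermediate splicing and normal fertility, with both phenotypes tracing to one haplotype. Stay with additive statistics where they fit better.

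4. Test expression and splicing using Z = Σ w·z·σ(variant)/σ(prediction), where w is your weight, z the chosen GWAS z-score and σ a standard deviation. Simply regressing fertility on predicted expression would make the test additive again. Bonferroni-correct genes and intron clusters separately.

5. Run coloc.abf about 5 Mb either side of peaks reaching P < 5×10⁻⁸, since linkage disequilibrium extends far in cattle. Nominate only significant genes with PP.H4 above 0.8. Examine all three tissues, as failure in testis does not rule a gene out.

6. Refit the GWAS conditional on the best colocalized variant and make sure the peak vanishes. Graph fertility and the molecular phenotype by genotype to confirm inheritance and direction.

This approach has had little validation. Picking the better coding and borrowing dosage correlations make the gene P values inexact, so check whether they are inflated outside the peaks. Be prepared for some loci to yield several genes and others none.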